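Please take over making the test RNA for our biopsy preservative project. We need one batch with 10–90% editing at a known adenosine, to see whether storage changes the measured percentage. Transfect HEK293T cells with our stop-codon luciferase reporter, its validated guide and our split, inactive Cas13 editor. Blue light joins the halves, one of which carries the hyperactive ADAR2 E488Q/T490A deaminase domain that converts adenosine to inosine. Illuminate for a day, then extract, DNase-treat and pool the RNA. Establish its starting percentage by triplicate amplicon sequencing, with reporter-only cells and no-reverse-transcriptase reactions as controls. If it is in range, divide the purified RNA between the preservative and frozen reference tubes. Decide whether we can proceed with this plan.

The comparison that matters is between portions of one purified RNA pool, held either in preservative or frozen. The editor only has to supply a measurable mixture of edited and unedited molecules, so its shortcomings matter only if they can act differently on those portions.

A split editor carrying a hyperactive deaminase may well edit in the dark. That would undermine a claim about light control, but no such claim is being made, and an inosine formed without light is the same test material. A dark control would change no decision. Off-target editing, blue-light stress and uneven transfection likewise belong to the history of the batch, and pooling distributes their effects equally between the tubes.

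Continued editing during storage would be more serious, because a preservative and a freezer could stop an enzyme to different degrees. That could happen in cells or crude lysate. Here the RNA is extracted before division, so the deaminase is removed before the conditions diverge.

Residual reporter plasmid would read as unedited sequence, and because DNA outlasts RNA, its share could grow with storage and mimic a loss of editing. DNase treatment and the no-reverse-transcriptase reactions already address this. Reporter-only cells show the background from sequencing errors and endogenous editing, while triplicate sequencing gives an initial estimate of measurement scatter.

The remaining differences are temperature and the preservative itself, including any effect on recovery or reverse transcription. The project asks whether storage changes the measured percentage, so these are part of the treatment under test. Purified RNA cannot show how well the preservative penetrates a biopsy, but that is a separate question from making this batch.

Editing could fall below 10%, although a validated guide and such a wide acceptance range make success likely. The percentage is measured before any RNA is committed, so a miss would cost a preparation without producing a false conclusion.

None of these possibilities gives good reason to alter the design, and confidence in it is high. The work should proceed as written, with the RNA divided once its starting percentage is confirmed to be in range.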